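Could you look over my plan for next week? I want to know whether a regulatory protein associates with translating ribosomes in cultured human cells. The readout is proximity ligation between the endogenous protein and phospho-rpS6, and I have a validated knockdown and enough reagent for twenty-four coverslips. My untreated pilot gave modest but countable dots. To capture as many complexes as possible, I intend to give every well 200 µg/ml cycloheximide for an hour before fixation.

Cut your stabilizing treatment to 100 µg/ml cycloheximide for 15 minutes at 37 °C, and fix straight afterward. A protein that needs ongoing translation can leave ribosomes during a long, strong block, so your planned hour could erase much of the signal.

Set up four arms: vehicle, mild cycloheximide, your original treatment and puromycin. The last two are disruption controls and should give markedly fewer dots if the association requires translation. Expect the mild arm merely to match vehicle.

Blot matching cultures for phosphorylated and total eIF2α, since harsh cycloheximide can raise this marker of initiation arrest. Emetine can also raise it and cost you dots, despite being irreversible. Probe for your protein and phosphorylated and total rpS6 too, because epitope levels affect counts.

Using knockdown dots per cell as background, calculate (treated − background)/(vehicle − background). Accept the mild treatment if this is near one with baseline eIF2α phosphorylation. If not, reduce or omit it, as these conditions come from just one protein.

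Finally, confirm on sucrose gradients that your protein follows polysomes after mild cycloheximide and leaves them after puromycin.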